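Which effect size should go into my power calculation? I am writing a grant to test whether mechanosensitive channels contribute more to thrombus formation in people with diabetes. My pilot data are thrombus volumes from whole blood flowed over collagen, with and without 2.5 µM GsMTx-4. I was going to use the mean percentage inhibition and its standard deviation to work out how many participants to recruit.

Redo the pilot before fixing recruitment, because that percentage may overstate the mechanosensitive contribution. Your dose also suppresses P2X1 calcium signals by roughly 40%, and P2X1 promotes thrombus growth in whole blood. Even a real difference between your groups could reflect P2X1.

Add two arms per donor: 1 µM NF449 to block P2X1 fully (N), and NF449 plus 2.5 µM GsMTx-4 (NG). Calculate 100 × (1 − NG/N), the inhibition remaining when P2X1 cannot contribute. Base your sample size on that endpoint's standard deviation and the smallest group difference worth detecting.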